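I could easily misread a bare site in micrographs of influenza antigen as one that vaccination failed to boost. Antibodies may be there in the donor, but their weakly binding fragments possibly fall away while the complexes are purified.

I might equally blame spent heart tissue for dwindling cell harvests in serum-free culture, when the harvesting enzyme has probably removed the fibronectin that cells crawl on. Both times, handling seems to subtract something unnoticed.

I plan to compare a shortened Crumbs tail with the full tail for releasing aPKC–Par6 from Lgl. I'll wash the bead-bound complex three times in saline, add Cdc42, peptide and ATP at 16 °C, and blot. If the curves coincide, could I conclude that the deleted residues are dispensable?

My complex also gets cleaned before use, and could lose whatever it grips least. ADP is probably my equivalent of the fragment or the coating. Washed complexes behave as mostly empty, so ATP alone releases most of the kinase, skipping the ADP departure that the regulators seem to hurry along. Even an inactive peptide could match.

As with recoating, I can resupply what is missing. I'll preload with 10 µM ADP and 10 mM MgCl2, then follow release at 16 °C with 100 µM ATP, checking that ATP alone now does little. If the curves still coincide, I'll lower the peptide below 100 µM, which may be saturating, before drawing conclusions.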